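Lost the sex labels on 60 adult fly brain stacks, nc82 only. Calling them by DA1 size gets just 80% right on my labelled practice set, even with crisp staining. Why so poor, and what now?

DA1 varies with brain size, shrinkage and boundary drawing, so the sexes overlap even with crisp staining. The protocerebrum separates them much better, and you can judge it in raw nc82 slices.

Compare labelled brains at matching depths. Males have a larger ring around the mushroom body peduncle, a thicker arch above the central complex, and more neuropil at their lateral junction and the dorsal midline (pars intercerebralis region). Use DA1, VA1v and VL2a, relative to antennal lobe volume, only as support.

Test yourself blind on other labelled brains, ideally matched for genotype and preparation. Near 100% is possible with practice. If you fall short, check landmarks, dorsal damage and antibody penetration. Failing that, register everything to JRC2018 unisex and cross-validate a logistic regression on these regions' volumes (Jacobian determinants), accepting calls above about 90% probability.

Record calls as inferred and leave doubtful ones unknown. Altered transformer or fruitless can make females look male. Check the original metadata too, since acquisition times may separate male and female batches.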